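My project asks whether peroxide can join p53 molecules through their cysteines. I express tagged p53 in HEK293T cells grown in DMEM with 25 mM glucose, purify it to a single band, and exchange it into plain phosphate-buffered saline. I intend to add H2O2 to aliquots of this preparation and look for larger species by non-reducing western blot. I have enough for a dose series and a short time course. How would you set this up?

Stop every reaction by blocking free thiols before you denature the protein, so that the gel shows bonds formed during the exposure. At each time point, remove the remaining peroxide with a little catalase and immediately add excess N-ethylmaleimide.

Growth in high glucose matters when peroxide is applied to living cells, where it can mask p53 complexes, probably by feeding NADPH-dependent disulfide reduction. You are oxidizing purified protein, with no metabolism or reducing system in the tube. Your expression cultures therefore need no change.

Use equal protein concentrations and freshly diluted H2O2. A reasonable starting series is 0, 20, 100 and 500 µM, sampled at 5, 15 and 30 minutes. Carry the untreated aliquot through the longest incubation to measure air oxidation, and include a diamide-treated aliquot as a positive control. Run everything with and without DTT, leaving empty lanes between the two sets. Larger species that increase with peroxide and collapse with DTT indicate disulfide-linked p53. Describe this as an in vitro property of the protein.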